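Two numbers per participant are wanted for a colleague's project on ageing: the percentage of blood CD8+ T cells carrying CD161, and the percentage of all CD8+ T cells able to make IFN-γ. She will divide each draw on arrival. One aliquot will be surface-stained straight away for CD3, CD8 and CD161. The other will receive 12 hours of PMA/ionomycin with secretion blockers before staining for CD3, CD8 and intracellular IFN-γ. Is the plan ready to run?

A surface CD161 count comes from antibody binding to whatever cells display at the moment of staining. After 12 hours of PMA/ionomycin with secretion blockers, fewer CD8+ T cells stain, and reading CD161 then would warrant a comparison of staining orders. Her CD161 figure, though, comes from an aliquot that is never stimulated. Her IFN-γ figure uses all CD8+ T cells as its denominator, so CD161 plays no part in it. She should run the plan as written, with ordinary viability and gating controls, and keep the surface stain.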